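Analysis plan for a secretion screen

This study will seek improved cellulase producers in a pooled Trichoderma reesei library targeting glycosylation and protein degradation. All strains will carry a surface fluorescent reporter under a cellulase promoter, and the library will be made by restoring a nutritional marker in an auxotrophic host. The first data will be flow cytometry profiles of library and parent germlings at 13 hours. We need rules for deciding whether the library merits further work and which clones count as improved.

The first profiles will be taken days before the cultures reach production conditions. At 13 hours, such a library can resemble its parent even though it contains hypersecretors, for reasons that remain uncertain. Early overlap will therefore not be grounds for rejection. It will trigger examination of protoplasts from induced mycelium, which can remain fluorescent despite wall digestion and reveal a brighter subpopulation. About one extra week is reserved for the following workable, unoptimized procedure.

1. Fresh pooled spores will grow for 24 hours in minimal medium with 2% glucose. A marker-matched parent will be processed alongside, since marker restoration alone might improve performance on cellulose.
2. One-tenth volume will be transferred to minimal medium with 2% microcrystalline cellulose and shaken at 160 rpm for 72 hours.
3. Mycelium will be digested at 30 °C in osmotically stabilized buffer containing 10 mg/mL lysing enzymes and 1 mg/mL cellulase until protoplasts are abundant. Debris will be filtered out.
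4. Within a common size gate, the brightest protoplasts will be sorted singly into minimal medium with 2% glucose and 1 M sorbitol. We will collect three times the number required, allowing for the loss of about two-thirds.
5. After 96 hours at 28 °C with gentle shaking, 10 µL will be transferred to potato dextrose agar.
6. Endoglucanase will be assayed after five days in flasks with 2% microcrystalline cellulose. Activity will be normalized to mycelial protein, because residual cellulose distorts dry weight.

Sorting has no established advantage over random picking, so we will compare secretion from about 20 bright and 20 random clones. If brightness does not predict secretion, we will screen supernatants directly. If library and parent protoplasts overlap, we will try a later harvest and then assay random clones before abandoning the library.

Only clones that outperform the marker-matched parent in flasks will be declared improved.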